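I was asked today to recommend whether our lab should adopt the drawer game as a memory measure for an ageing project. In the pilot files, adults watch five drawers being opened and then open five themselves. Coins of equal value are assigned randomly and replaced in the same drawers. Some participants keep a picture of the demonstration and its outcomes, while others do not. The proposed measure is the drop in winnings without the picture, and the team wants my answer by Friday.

My recommendation depends on whether that drop means what we think. Taking away the picture could lead some people to reopen exactly the demonstrated drawers, including the empty ones. Practice and good quiz marks would not guarantee otherwise. We could end up calling people impaired when they had recalled all five locations, and mean winnings would never warn us.

So I need a strategy label for each person. I'll discard demonstrations with five coins, count exact matches, and label anyone reaching half their remaining trials a copier. I'll also identify people who avoid every demonstrated drawer that often, this time discarding coinless demonstrations. I should inspect the distributions and move the cutoff to see whether the labels hold.

Then I'll compare prevalence across conditions and recalculate the drop without copiers. That is only descriptive, since losing the picture helps determine who copies. Still, if most of the drop goes, I can't endorse it as a memory score.

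Copiers might remember drawers but forget their contents, and these files can't settle that. I'll request separate recall questions about each, plus a question about the player's goal.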